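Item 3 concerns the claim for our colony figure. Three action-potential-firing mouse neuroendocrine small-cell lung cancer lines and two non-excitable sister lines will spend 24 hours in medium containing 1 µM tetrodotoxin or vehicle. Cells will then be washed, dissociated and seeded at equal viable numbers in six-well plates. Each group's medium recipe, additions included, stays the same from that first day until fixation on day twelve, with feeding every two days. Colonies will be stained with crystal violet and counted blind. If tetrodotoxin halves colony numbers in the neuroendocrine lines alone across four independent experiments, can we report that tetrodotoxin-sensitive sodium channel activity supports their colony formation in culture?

The wash catches my attention, because tetrodotoxin block is reversible, and a single day's exposure would say little about channel activity during colony growth. But each group keeps its recipe, additions included, until fixation. The toxin therefore returns at seeding and is renewed every two days, which is ample for a compound this stable.

If the claim later proved wrong, the likeliest misplaced trust would be that fewer stained colonies means fewer colonies formed. Neuroendocrine cells often attach loosely and travel in clumps, so the toxin might change how they survive dissociation or settle, while the sister lines stick regardless. Seeding equal viable numbers deals with death before plating, however, and an effect on subsequent survival or attachment is still an effect on establishing a colony in this assay. That would undermine a claim specifically about proliferation or self-renewal, but the proposed sentence makes neither.

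Could something other than sodium channel block be responsible? At 1 µM, tetrodotoxin is highly selective and blocks the sensitive isoforms almost completely. The vehicle group covers the solvent, and unaffected non-excitable sisters argue against general toxicity. Any resistant channels would remain partly active, but the wording already restricts itself to sensitive ones. It also says channel activity, so I needn't distinguish spikes from persistent sodium current.

Chance and scoring bias seem poor explanations for a halving in three lines across four independent experiments, counted blind. Nor does the statement reach beyond culture to tumour growth.

Yes. Given that result, I would confidently report that tetrodotoxin-sensitive sodium channel activity supports colony formation by these neuroendocrine lines in culture. The design supports that claim as it stands.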